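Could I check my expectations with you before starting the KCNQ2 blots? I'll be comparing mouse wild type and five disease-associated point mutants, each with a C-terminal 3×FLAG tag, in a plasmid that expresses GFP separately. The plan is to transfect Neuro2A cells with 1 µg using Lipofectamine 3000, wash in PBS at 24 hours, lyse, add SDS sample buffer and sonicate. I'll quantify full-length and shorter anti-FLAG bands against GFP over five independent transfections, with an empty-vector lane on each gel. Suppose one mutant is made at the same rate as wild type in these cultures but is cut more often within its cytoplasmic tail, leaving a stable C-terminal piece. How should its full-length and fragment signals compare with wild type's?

The tag is C-terminal, so each cut removes a molecule from the full-length band and leaves FLAG on the stable tail piece, while the remainder becomes invisible. Could Neuro2A's own proteases mislead us? They set the baseline cleavage, but both constructs meet the same enzymes, and you're supposing the extra cutting happens in these very cultures. The host would matter for extending the result to brain, but it doesn't alter this prediction.

So, relative to GFP, I'd expect less full-length channel, more fragment and a higher fragment-to-full-length ratio than wild type. If only a small fraction gets cut, the fragment's rise will be easier to see than the full-length band's fall.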